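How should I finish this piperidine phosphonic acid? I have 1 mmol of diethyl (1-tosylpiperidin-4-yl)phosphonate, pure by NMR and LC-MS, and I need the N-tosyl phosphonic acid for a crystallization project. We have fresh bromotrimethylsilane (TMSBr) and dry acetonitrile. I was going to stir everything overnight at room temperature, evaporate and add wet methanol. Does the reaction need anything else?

Plain TMSBr is the standard choice, and its weakness is that it leaves two equivalents of ethyl bromide in the flask. When an N-Boc group comes off in the same pot, the freed amine can be ethylated, even at room temperature with no base present. That is when you would include 3-mercaptopropyl silica together with triethylamine.

Your nitrogen, however, carries a tosyl group. A tertiary sulfonamide survives these conditions and is not nucleophilic toward ethyl bromide, so your plan is fine without either additive.

Dissolve the ester in dry acetonitrile under nitrogen, add about 4 mmol of TMSBr dropwise at 0 °C, and let it stir overnight at room temperature. Examine a quenched aliquot by LC-MS. In your case, a peak 28 mass units above the target points to the monoethyl ester, which just needs more time or reagent. Once cleavage is complete, evaporate, stir with aqueous methanol for an hour and concentrate again. Confirm by NMR that the O-ethyl signals have gone, then set up your crystallizations.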